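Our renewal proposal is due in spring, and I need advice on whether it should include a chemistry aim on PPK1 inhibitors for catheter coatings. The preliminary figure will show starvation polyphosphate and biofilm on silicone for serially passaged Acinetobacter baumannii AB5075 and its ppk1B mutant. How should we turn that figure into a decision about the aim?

Add a ppk1A mutant before deciding. After passage, AB5075 lacking ppk1B has less starvation polyphosphate but normal biofilm, while the ppk1A mutant shows the reverse. Your figure alone could wrongly sink the aim.

This pattern isn't consistent between labs, so check it on your silicone, measuring polyphosphate, biofilm and growth in both mutants against phase- and passage-matched parents. PPK1A is the likely controller, but neighboring genes or background changes could explain the defect, so try complementation before naming it. Keep the aim if either mutant loses biofilm. Drop it only if biofilm survives losing both.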